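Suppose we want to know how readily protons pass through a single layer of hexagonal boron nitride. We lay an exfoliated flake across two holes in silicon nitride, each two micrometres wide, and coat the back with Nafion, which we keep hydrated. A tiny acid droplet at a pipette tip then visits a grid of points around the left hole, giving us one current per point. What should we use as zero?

You will be tempted to say everything outside the hole, because the nitride blocks protons. But the flake has wrinkles, and some of those that reach a hole carry proton current out across the support. A wrinkle from the right hole can even light up a corner of our left map. Average that in, and your zero is too high. Call it a tear, and you may throw away a good sample.

The protons probably cross the sheet and run along a water-filled space under the wrinkle, though other routes are possible.

So we find the wrinkles first. We can image both holes by atomic force microscopy after coating, and lay that picture over the currents. Now take each supported point above the noise and ask whether a wrinkle joins it to either hole. If so, report it on its own, with no mechanism attached. If not, look for a leak or damage. Then pick out flat supported crystal, away from all wrinkles and both rims, and use its mean current as your zero.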